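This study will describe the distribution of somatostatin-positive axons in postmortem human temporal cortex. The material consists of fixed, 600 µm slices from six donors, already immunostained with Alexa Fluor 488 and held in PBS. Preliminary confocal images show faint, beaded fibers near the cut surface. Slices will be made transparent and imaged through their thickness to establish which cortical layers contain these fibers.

Layers could be wrongly scored as empty after routine RIMS mounting, because its 80-88% iohexol dims xanthene dyes such as Alexa Fluor 488. Lowering iohexol reduces this loss without abolishing it.

We will therefore use OPTIClear, which restores the refractive index with other solutes (32% iohexol, 25% 2,2'-thiodiethanol and 20% N-methylglucamine, all w/v, pH 7-8). Slices will equilibrate in at least three volumes for six hours at 37 °C before prompt imaging. Spare slices will first establish usable depth and retention, calculated as background-subtracted surface signal in medium divided by that in PBS at identical settings.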